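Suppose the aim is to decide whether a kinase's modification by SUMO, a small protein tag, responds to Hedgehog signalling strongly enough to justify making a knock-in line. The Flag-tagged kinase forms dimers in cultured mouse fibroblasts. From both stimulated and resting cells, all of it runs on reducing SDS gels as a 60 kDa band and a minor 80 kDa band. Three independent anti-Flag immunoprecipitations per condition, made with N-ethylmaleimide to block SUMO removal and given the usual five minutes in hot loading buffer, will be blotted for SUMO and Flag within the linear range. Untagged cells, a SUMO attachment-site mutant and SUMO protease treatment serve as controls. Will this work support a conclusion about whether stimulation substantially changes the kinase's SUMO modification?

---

A SUMO signal in a Flag immunoprecipitate could belong to the kinase or to something bound to it, so which would I be looking at? The 80 kDa band sits about 20 kDa above the main one, the usual apparent shift for a single SUMO. An unrelated partner would not carry Flag. If the upper band reacts with both antibodies, disappears in the attachment-site mutant and collapses with SUMO protease, its identity is secure. Untagged cells will expose background from the beads or antibody chains.

Does dimerisation confuse the measurement? An unmodified subunit can bring down a modified one, but both are the kinase, and they separate in hot SDS. I would worry if the protein persisted as dimers or aggregated on heating, because some modified material might then escape the count. Yet all of it runs at 60 and 80 kDa in both conditions, so there is no sign of a hidden pool, and five minutes of heating is reasonable.

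Could the modification be lost after lysis? SUMO proteases act quickly in extracts, which could flatten a real difference. They depend on an active-site cysteine, however, and N-ethylmaleimide blocks that irreversibly. The isopeptide bond itself withstands both brief heating and reducing agent.

What if Hedgehog changes the amount of kinase, or recovery varies between tubes? Raw SUMO intensity would then mislead, but the Flag blot supplies the denominator, and both signals will be within the linear range. Since the modified form is minor, it also has plenty of room to rise. Three independent preparations per condition could miss a subtle shift, but with scatter of, say, twenty percent, the standard error of the comparison would be around sixteen percent, and a twofold change should stand out. A change of that scale is what would justify a knock-in.

I see no reason to alter this design. It is very likely to support a conclusion about whether stimulation substantially changes the kinase's SUMO modification in these fibroblasts.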